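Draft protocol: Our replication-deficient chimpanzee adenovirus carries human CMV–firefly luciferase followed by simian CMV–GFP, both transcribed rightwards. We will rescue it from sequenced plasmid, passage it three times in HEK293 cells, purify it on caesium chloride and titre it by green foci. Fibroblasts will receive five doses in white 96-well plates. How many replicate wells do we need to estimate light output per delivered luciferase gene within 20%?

Comments: The calculation counts one gene as a stand-in for another, and the uncounted gene lies between kindred sequences of the same polarity. During repeated replication, such sequences can join and discard the interval. They probably need only short tracts in common, and any growth advantage would spread the product.

Here that product lacks luciferase but still makes green foci. You would overestimate delivered genes and underestimate output per gene, equally in every well, so replication cannot help.

Human and simian CMV share only about 61% identity, yet can recombine enough to remove nearly all of the intervening gene in three passages. No general rate is established, so assume that intact genomes may be a small minority until you have done the following.

1. Map the deletion product, with one hybrid promoter and GFP, and choose a digest that releases luciferase separately.
2. Digest purified passage-three DNA beside the plasmid, looking for new bands and a fainter luciferase fragment.
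3. Measure luciferase and backbone copies by digital PCR. Divide their ratio in virus by their ratio in plasmid to get an upper bound on the intact fraction.
4. If loss is substantial, rebuild with EF1α replacing simian CMV and different polyadenylation signals. Verify that stock, then set well numbers from a pilot plate.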